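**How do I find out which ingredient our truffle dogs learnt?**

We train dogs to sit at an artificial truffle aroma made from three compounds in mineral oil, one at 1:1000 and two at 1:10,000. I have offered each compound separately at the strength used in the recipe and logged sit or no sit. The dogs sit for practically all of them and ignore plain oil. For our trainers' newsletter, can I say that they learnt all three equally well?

**Best answer**

Your log shows that each compound is enough to prompt a sit at that strength. A dog may sit for a faintly remembered smell if there is plenty of it, and your sheet gives that the same mark as a thoroughly learnt one. Putting everything at 1:10,000 could leave the same ceiling.

The useful change is to offer all three at 1:100,000, ten times weaker than the weakest part of your recipe. Start there, then move up through 1:10,000 and 1:1000, shuffling compounds within each level. Leave these probes unrewarded, and reward the full aroma between them to keep the dogs working. Compare each compound's sit rate with the full aroma's. One that holds up while the others fade is probably the best learnt.

Before concluding that, check that other dogs can be taught to discriminate each compound at 1:100,000. Otherwise you could just be ranking detectability.

The tenfold rule comes from slim evidence in honeybees using a different solvent, so try it out first. Dilute more if the dogs still sit for everything, and use an intermediate strength if they stop altogether.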